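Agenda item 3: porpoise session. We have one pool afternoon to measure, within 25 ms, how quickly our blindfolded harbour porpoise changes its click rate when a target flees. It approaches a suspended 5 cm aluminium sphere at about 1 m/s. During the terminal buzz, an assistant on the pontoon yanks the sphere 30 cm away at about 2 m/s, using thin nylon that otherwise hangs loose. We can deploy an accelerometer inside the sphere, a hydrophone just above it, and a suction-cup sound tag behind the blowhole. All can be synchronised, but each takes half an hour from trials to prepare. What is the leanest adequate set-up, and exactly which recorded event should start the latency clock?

Start by comparing each delay with the 25 ms we can tolerate. Taking up just 10 cm of loose nylon at 2 m/s takes 50 ms, and the slack will vary, so the assistant's pull cannot be our time zero. We need the movement of the sphere itself. Sound travel hardly matters, because half a metre takes only a third of a millisecond.

An accelerometer would time that movement well, but we would still need a second instrument for the clicks. A hydrophone alone would give clicks without a clean marker of movement. The tag, however, records both outgoing clicks and returning echoes on one clock. A buzzing porpoise clicks about every 2 to 3 ms, so it measures the sphere's range for us roughly ten times within our tolerance.

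Would the yank show up? During approach, the range shrinks at 1 m/s, and during the pull it grows at about 1 m/s. Each centimetre of displacement adds 13 microseconds to the expected echo delay. Stacking successive echoes therefore gives a sloping line that turns sharply. Even if the sphere takes 50 ms to reach full speed, it moves 5 mm within about 16 ms, and fitting the bend places its start more closely. The animal cannot reverse quickly enough to imitate that.

Buzz clicks are faint, but a 5 cm metal sphere at close range is a good reflector. At half a metre from the tag, its echo arrives after 0.7 ms, clear of the outgoing click and before the next. Pool reflections follow different tracks and will not turn with the yank.

Use only the sound tag. Start the clock where the sphere's echo delay first departs from its approach trend, and stop it at the first sustained change in click interval. I am fairly confident this will meet 25 ms.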